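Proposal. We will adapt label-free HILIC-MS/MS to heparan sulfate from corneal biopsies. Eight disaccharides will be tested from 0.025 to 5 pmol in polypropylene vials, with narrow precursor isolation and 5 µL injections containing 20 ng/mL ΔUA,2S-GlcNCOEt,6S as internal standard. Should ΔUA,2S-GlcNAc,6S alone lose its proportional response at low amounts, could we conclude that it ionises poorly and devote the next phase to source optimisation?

Review. The compound singled out is the one most similar to a reagent present at equal strength in every vial. Proportionality can be lost because a signal fades, but also because it sinks into a steady background brought by such a reagent. Improving sensitivity does little in the second case, since both signals may rise together.

The reagent here is the internal standard, only one CH₂ heavier than the analyte and seven times as abundant as the lowest calibrant. Its background would make low amounts read too high, and the next phase could be spent tuning a satisfactory source.

Poor ionisation therefore cannot be inferred until the standard is excluded as the origin of the floor. It can make this disaccharide require roughly ten times more material than the other seven. Narrow isolation should reject a precursor 14 Da heavier, so an impurity is probably involved, but the mechanism is unsettled.

Please add solvent and replicate standard-only blanks at the start, and vary the spike. Compare any peak that scales with it against authentic analyte. Matching retention and fragment ratios would favour a smaller spike, another lot or another standard. A peak tracking the standard's retention would call for changing the isolation window, fragments or gradient. Move on to ionisation and losses if the spiked blank is clean.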